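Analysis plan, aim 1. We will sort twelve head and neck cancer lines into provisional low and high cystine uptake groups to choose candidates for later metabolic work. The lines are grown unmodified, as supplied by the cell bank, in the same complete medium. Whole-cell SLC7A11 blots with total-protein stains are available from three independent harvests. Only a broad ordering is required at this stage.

Band intensity tends to overstate uptake when SLC7A11 has been added to cells, probably because the extra protein competes with other transporters for SLC3A2. Such lines need matching to natural ones by measured uptake. Here every line expresses only its endogenous gene, so that concern does not apply, and abundance should broadly track transport. We will therefore use the blots as usual. We will normalise unsaturated bands to total protein, average across harvests and rank the lines, taking the top and bottom as provisional high and low importers.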